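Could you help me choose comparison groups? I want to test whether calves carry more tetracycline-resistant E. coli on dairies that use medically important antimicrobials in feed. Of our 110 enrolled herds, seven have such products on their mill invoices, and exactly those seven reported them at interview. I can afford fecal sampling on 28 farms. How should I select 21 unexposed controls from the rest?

The natural first move is to match controls on herd size, but some candidates may be exposed. Premixes sold by veterinarians escape mill invoices and often go unmentioned in interviews. Limited evidence suggests both can miss about half of the herds obtaining these drugs, which could blur your comparison.

First obtain prescriptions and sales from every herd's veterinary practices. Check each prescription against mill deliveries and clinic sales. Exclude from the control pool any herd with a purchase or reported use, and ask whether purchased drugs were actually fed. Then match controls from those remaining.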